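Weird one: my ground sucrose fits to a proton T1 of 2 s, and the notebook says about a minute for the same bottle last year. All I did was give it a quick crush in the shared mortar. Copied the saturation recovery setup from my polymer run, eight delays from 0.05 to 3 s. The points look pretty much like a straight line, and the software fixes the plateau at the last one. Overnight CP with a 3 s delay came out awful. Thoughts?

The 2 s is almost certainly a fitting artefact, and your T1 is probably still tens of seconds. A straight line means you sampled only the start of the recovery, and fixing the plateau at the 3 s point forces a short answer. With a T1 of 60 s, a 3 s delay recovers only about 5% of the magnetisation, which also explains the poor CP.

- Repeat the saturation recovery with delays of about 1, 3, 10, 30, 60, 120, 240 and 400 s. Let the plateau float in the fit, and extend the list if the curve hasn't levelled off.
- For a quick check first, compare 3 s and 60 s. A true T1 of 2 s gives only about 30% more signal, whereas a minute gives about thirteen times as much.
- Rerun CP with a delay of about 1.3 times the new T1, or 80 s if you can't measure it first. Look at 16 scans before committing another night.

Grinding can shorten T1, so you may not get exactly last year's value, but a quick crush is unlikely to cut it thirtyfold. If CP is still poor with the long delay, check the tuning and CP match on glycine, especially if those settings also came from the polymer run.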